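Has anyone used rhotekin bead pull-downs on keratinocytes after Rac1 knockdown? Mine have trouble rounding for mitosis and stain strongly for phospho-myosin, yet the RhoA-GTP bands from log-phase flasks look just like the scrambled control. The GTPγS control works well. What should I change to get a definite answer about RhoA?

Most people would load more lysate, but that leaves the proportion of premitotic cells unchanged. Rac1 loss can activate RhoA in G2 alone, and the remaining cells dilute that signal. Enrich both lines in G2 using around 9 µM RO-3306 for 16–20 hours, confirm by DNA staining, and lyse before they escape into mitosis. Run these pull-downs beside asynchronous and double-thymidine samples, comparing active-to-total RhoA between lines for each treatment in three independent repeats. The phase could differ in keratinocytes, which those extra lanes help you check.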